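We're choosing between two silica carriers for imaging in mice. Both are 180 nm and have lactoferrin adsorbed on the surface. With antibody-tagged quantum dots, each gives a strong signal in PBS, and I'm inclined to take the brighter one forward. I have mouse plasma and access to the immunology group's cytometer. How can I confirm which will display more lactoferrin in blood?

Base the choice on labelling done in 50% plasma. Either carrier may keep only a twentieth to a fifth of its PBS signal with its coating intact. Loosely attached plasma proteins are the suspected cause, and clearing soluble target doesn't prevent it. That range has been checked for few coatings, so measure each carrier.

First, assay the plasma for free protein your antibody recognises and deplete it if present. Raise particle concentration until side scatter stands clear of a probe-only blank. You need many particles in the beam together, so match concentration and settings throughout. Confirm that you could detect a twentyfold loss.

For each carrier, titrate probe to saturation in PBS and plasma, agitating for an hour at 37 °C. Skip washing and compare blank-corrected plateaus.

Next, stain plasma-treated, washed carriers in PBS, where recovery means the lactoferrin stayed. Also transfer stained, washed carriers into plasma, where sustained brightness rules out quenching. Together those outcomes indicate blocked binding.

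Prefer the higher plasma plateau, and test receptor binding separately.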